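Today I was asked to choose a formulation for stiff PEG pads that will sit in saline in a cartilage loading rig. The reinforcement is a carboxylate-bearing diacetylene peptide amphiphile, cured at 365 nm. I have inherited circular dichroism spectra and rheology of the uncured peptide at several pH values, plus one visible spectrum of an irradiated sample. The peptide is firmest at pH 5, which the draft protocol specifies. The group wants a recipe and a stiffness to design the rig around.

The final stiffness depends on polymer forming, and uncured rheology cannot tell me where that happens best. Acid may give firm assemblies whose diacetylenes are badly oriented for reaction. I need to settle the pH before promising a modulus.

I will begin with salt-free solution at pH 7, however thin it looks, and bracket it with pH 5 and 9. At about 5 mM, I will follow the integrated 400 to 700 nm absorbance over exposures of 30 seconds to an hour, then refine around the highest. Neutral pH is only a first guess, since support for it is narrow.

For the pads, I will bring every component to the winning pH, mix 50 mM amphiphile into 10% multiarm PEG, and add the cross-linker last. A cationic linker is worth trying, as opposite charge may add severalfold stiffness. Once set, the pads get irradiated under mineral oil until the slowest one's modulus plateaus.

I will compare moduli before and after curing at 0.1% strain and 1 Hz, alongside a nonpolymerizing control. The design value must come from soaked pads, because a day in saline could remove most of the stiffness.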